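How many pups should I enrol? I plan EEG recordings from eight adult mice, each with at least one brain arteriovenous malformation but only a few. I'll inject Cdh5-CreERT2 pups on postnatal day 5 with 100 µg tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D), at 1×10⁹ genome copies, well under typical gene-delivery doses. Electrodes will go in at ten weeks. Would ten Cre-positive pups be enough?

Best answer: Your head count depends on a dose judged against a different sort of experiment. Any threshold quietly assumes the magnitudes of the cases behind it. In diagnostic labs, a cutoff for the growth-free ring around an antibiotic disc can pass resistant members of one staphylococcal species, probably because that species normally has much wider rings than the cutoff assumes.

Your "well under" assumes the needs of widespread transduction, but a few malformations probably take very few initiating events. You would get nearly 60 lesions per brain and lose animals early. Extra pups wouldn't help, since the survivors would have the wrong disease burden.

Fix the lesion count first. Use about 3×10⁷ copies, giving roughly two lesions and survival to adulthood. With Poisson counts, about 85% of brains should have at least one. If you assume 80% survival, you need 8/(0.85 × 0.8), or about 12 Cre-positive pups, plus a margin. These inputs are rough, so pilot your lot at 1×10⁷, 3×10⁷ and 1×10⁸, and recalculate from your own counts and survival.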